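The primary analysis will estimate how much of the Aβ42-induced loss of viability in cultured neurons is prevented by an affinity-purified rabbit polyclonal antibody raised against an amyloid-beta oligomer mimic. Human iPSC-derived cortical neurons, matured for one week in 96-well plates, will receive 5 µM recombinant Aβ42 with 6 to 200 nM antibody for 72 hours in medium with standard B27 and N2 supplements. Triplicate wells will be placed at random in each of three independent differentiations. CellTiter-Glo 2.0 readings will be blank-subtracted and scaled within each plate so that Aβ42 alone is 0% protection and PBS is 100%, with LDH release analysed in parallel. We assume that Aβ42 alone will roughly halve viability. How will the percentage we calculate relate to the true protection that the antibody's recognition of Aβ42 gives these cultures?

The calculation divides the signal recovered with antibody by the signal lost to Aβ42 alone. If Aβ42 lowers viability to 50% and antibody restores it to 80%, protection is 60%. Attributing this to recognition requires that the antibody does little by other routes.

One possibility is that any rabbit IgG would adsorb Aβ42 or alter its aggregation. However, 200 nM IgG is only 30 µg/mL, or one molecule per 25 peptides. Standard B27 and N2 already supply albumin and other proteins on the order of milligrams per millilitre, and albumin itself binds Aβ. The antibody adds roughly one to a few per cent to a protein background that is also present in the Aβ42-only wells. To give substantial rescue, it would have to be far more effective than that background, which is plausible for selective binding to scarce toxic oligomers but unlikely for general stickiness.

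CellTiter-Glo also measures ATP, which can change without a change in cell number. With a window of half the control signal, an unrelated shift of 5% of control would move protection by ten points. There is little reason to expect purified IgG at these doses to cause such a shift in well-supplemented neurons, and the parallel LDH readings will show whether recovered ATP reflects less cell death.

The calculated percentage should therefore approximate the true protection from Aβ42 recognition in these cultures, without material systematic inflation. Non-immune rabbit IgG at 200 nM would document that specificity and should give close to 0% protection.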